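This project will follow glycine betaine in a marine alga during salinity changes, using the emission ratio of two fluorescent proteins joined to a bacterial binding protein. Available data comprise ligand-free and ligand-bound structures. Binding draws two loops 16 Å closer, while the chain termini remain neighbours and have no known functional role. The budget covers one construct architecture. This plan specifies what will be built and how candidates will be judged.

The termini are close and dispensable for binding as far as is known, so they could hold two fluorescent proteins in a tight arrangement that closure reorients. Because FRET depends on angle, their lack of travel does not exclude them. Double insertion into the moving loops risks impairing folding or closure. Support for this reasoning is limited, and we will test it through the screen.

**Library.** The intact protein will be flanked by donor and acceptor. Five native or circularly permuted forms of each will be fully crossed, giving 25 pairs without preselection.

**Hit criterion.** Full spectra at low and high betaine must show reproducible, opposing peak changes of either sign. Brightness changes alone will be rejected.

**Refinement.** Each linker will be varied independently over three, five and seven residues. Reversibility will be checked by lifetime, using E = 1 − τ(sensor)/τ(donor alone).

**Interpretation.** Concentrations will be reported only after titrations with betaine, competitors and mixtures, and recalibration in the algal compartment.

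**Contingency.** If no pair responds, we will try exposed loops distant from the pocket.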